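A test of an early requirement exaggerates success whenever a later requirement can fail by itself.

Nerve terminals illustrate this. Three proteins must assemble to release transmitter, and fluorescent tags can show that two of them are together. Cleave the third and release stops, but the terminals still give a signal, probably from incomplete complexes.

Molecular simulation offers an unrelated example. Automatically assigned parameters for urea can yield plausible crystal dimensions before thermal motion is added. At room temperature the same crystal becomes a disordered solid, probably because the assigned charges are too large. Only the working conditions expose the fault.

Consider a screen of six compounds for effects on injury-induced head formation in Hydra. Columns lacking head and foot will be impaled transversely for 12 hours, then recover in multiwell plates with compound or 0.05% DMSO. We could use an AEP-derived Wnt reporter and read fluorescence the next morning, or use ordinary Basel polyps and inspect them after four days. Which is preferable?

The faster design scores a prerequisite, which can remain intact when the outcome is lost. Reporter fluorescence stands where the protein signal and the motionless crystal stood, while head formation corresponds to release or lasting order. A compound that blocks a later step would be called inactive.

There is also a difficulty that no analogy could supply. Although AEP, Basel and 105 all induce Wnt genes after impalement, AEP does not go on to make ectopic heads. Even the bright control wells would probably have no head formation to inhibit.

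Use Basel, and count ectopic tentacles per animal on day four. Measure the baseline in a pilot before fixing group sizes, and include 5 µM iCRT14, which should lower counts relative to DMSO. If the screen extends to aboral heads, remove the oral half after 12 hours of lengthwise threading, or that regenerating end will suppress heads in the controls too.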